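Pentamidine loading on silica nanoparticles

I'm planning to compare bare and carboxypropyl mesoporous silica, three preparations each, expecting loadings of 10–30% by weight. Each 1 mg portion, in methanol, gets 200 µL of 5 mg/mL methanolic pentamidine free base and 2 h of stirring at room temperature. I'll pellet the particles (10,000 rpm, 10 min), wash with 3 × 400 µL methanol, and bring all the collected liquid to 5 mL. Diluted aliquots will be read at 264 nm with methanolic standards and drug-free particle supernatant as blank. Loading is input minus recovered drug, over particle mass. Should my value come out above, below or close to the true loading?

Your value should come out close to the true loading. Any drug lost in handling does count as loaded, so the question is how large that loss could be. You add 1 mg and expect 0.1–0.3 mg to stay on the particles. A recovery or absorbance error of roughly 1–2% amounts to 0.01–0.02 mg, or one to two percentage points of loading, which is modest against 10–30%. Pooling the washes captures drug left in the pellet's liquid or rinsed off the silica, the standards match your solvent, and the blank covers background from the particles. You will be measuring the drug retained after washing, and your three preparations will show the scatter.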